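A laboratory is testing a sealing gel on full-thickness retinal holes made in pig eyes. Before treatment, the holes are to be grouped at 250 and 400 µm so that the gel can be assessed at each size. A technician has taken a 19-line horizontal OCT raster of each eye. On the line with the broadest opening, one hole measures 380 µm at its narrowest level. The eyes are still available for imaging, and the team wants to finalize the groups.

**Question 1. Does the reading establish that this hole is medium?**

No. The size that counts is the minimum linear diameter, found by taking the widest direction across the hole and then the narrowest level in that direction. An oval hole need not line up with the scanner. Human macular holes are widest off horizontal about three quarters of the time, and standard rasters undersize them by roughly an eighth, or about 50 µm. Half that shortfall would carry this hole past 400 µm. Extra horizontal lines help locate the center but cannot correct the direction.

**Question 2. How should the technician obtain and check the width?**

She should center about 24 radial sections on the hole manually, rejecting decentered scans because they can exaggerate ovality. Using the 1:1 µm display, she picks the meridian with the widest hole and measures the narrowest gap there, parallel to the pigment epithelium and away from any overlying tissue cap.

She then divides the gap in the perpendicular section by that width. A ratio near one indicates a round hole, for which direction hardly matters.

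Weeks later, she rereads the images masked, plots differences against means, and doubles the standard deviation of the differences to obtain repeatability. This tests precision but cannot reveal a bias shared by both readings.

**Question 3. Could the team simply correct the existing numbers?**

Only roughly. Adding 45 to 50 µm is a rule for standard human rasters, has limited support, and probably overcorrects dense volumes. Holes made in pig retina may have different shapes. The team should calculate its own mean radial-minus-horizontal difference and check whether it depends on size. Any eye that cannot be rescanned is reported with its raw width, scan mode and probable group. Radial readings and demonstrably round holes stay unadjusted, as do horizontal values required by a protocol or used for comparison with horizontally measured work.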